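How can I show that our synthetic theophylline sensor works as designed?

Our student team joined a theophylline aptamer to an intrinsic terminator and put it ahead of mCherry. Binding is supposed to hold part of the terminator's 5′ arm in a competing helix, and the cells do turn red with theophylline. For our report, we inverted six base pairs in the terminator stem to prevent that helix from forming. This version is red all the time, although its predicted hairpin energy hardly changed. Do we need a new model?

**Best answer**

You can't tell yet, because you may have broken the terminator along with the competing helix. Inverting just four pairs next to the loop can let polymerase through, even though everything still pairs and the GC content and U-tract are the same. The cause hasn't been established, and an energy prediction won't rule it out.

Here is how to sort it out.

First, list the terminator pairs whose 5′ bases also belong to the competing helix, which is your antiterminator.

Second, build two ladders of mutants. One begins at the loop end of that list and the other at the far end, and each rung adds a single inversion. Don't jump from one to six, because the sweet spot may be just two or three.

Third, and most importantly, make a stripped version of every rung, your original sensor, and your red mutant. Delete the aptamer, including the antiterminator's upstream strand, so nothing competes with the terminator. Wrecking the U-tract instead won't explain why your mutant is red.

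Fourth, measure the intact sensors with and without theophylline, and measure the stripped versions in the same run. Readthrough is (F − B)/(C − B). F is the stripped version's fluorescence, B comes from cells without mCherry, and C comes from a matched reporter without a terminator.

Fifth, keep the rungs whose readthrough resembles the original's, allowing for replicate noise and your sensor's dynamic range.

Now compare each sensor with its stripped version. Staying dim in both conditions with a healthy terminator supports your design. Staying red with a leaky terminator means you damaged the hairpin, which is no evidence against your model. Staying red with a healthy terminator hints at an unplanned fold with upstream RNA.

Report the smallest mutants that stay off, and check that both ladders agree. The counts I gave come from one natural terminator, so yours may differ. If no rung works, change the antiterminator's upstream strand wherever theophylline binding permits.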